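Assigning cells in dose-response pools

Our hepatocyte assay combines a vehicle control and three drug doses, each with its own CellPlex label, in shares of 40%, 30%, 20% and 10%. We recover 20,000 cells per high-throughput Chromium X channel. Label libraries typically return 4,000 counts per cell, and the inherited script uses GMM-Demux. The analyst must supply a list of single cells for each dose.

1. Replace GMM-Demux with demux_tags from CellBouncer or deMULTIplex2 above roughly 100 counts, because extra depth can make it reject singlets as doublets.
2. Calculate an independent target. At 0.4% per 1,000 cells, total doublets are 8%. Multiplying by one minus the summed squared shares gives 5.6% detectable.
3. Rerun both callers on downsampled reads, since no universal optimum is established. Doublets rising beyond the target with depth suggest errors.
4. Investigate doublet shortfalls and excess unassigned cells, because a replacement can fail too.
5. Reserve further sequencing for sparse or noisy libraries, where it may help.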